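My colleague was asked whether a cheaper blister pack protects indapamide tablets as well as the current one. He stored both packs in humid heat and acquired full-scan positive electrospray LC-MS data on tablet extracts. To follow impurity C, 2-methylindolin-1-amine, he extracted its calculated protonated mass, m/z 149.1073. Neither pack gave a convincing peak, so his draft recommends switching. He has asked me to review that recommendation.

Easily oxidised amines can appear in positive electrospray mainly as [M+H−2H]⁺, so these empty traces cannot yet justify changing packs. Re-extract impurity C at m/z 147.0917 ±0.003, keeping 149.1073 as weak support. The protonated degradant 2-methylindol-1-amine has the same formula as that lower ion, so assign peaks by retention time, ideally with both standards. Evidence for this ion preference is limited, so confirm it with fresh standard spiked into tablet extract. Then compare the packs again, including loss of indapamide, because an absent amine does not exclude hydrolysis.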